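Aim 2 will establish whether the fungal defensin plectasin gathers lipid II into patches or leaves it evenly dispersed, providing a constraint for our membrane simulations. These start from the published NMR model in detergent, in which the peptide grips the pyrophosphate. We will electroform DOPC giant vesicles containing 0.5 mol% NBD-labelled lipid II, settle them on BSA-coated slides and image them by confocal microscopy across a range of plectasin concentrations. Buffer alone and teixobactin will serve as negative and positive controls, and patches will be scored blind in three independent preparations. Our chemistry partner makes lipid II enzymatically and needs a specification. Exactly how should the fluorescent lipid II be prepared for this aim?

Where would the dye normally go? It would go on the lysine at position three of the stem peptide. That suits teixobactin, which binds mainly the pyrophosphate and first sugar. Does it suit plectasin? The detergent model suggests so, but a single complex in a micelle says little about how neighbours pack on a bilayer. The stem peptide could contribute to that packing, and labelling its lysine adds bulk and removes a positive charge.

What would I see if that mattered? Every lipid II molecule in these vesicles carries the dye. Plectasin might bind but assemble poorly, leaving even fluorescence while teixobactin still made patches. Blind scoring and replication would then support a false constraint.

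Could I dilute the probe with native lipid II? Plectasin might gather the native molecules and leave the visible ones behind. I would rather move the dye to the far end of the lipid tail. Is that feasible? MraY and MurG tolerate varied prenyl chains, so I expect so, although the precursor needs chemical synthesis. Could the product escape into buffer or onto BSA? A short chain might, but a long one should stay anchored. NBD can bend toward the membrane surface, which worries me less than altering the recognised headgroup.

I cannot be sure that lysine labelling would interfere, but the risk is enough to decide the order. Specify lipid II with NBD at the distal end of a polyprenyl chain close to native length. Have it built from that labelled prenyl phosphate, UDP-GlcNAc and UDP-MurNAc-pentapeptide, purified, and verified by mass spectrometry. The stem should be L-Ala-γ-D-Glu-L-Lys-D-Ala-D-Ala, with the lysine amine free and the glutamate unamidated. Before interpreting an even signal, confirm that plectasin binds this probe about as well as native lipid II in your imaging buffer.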